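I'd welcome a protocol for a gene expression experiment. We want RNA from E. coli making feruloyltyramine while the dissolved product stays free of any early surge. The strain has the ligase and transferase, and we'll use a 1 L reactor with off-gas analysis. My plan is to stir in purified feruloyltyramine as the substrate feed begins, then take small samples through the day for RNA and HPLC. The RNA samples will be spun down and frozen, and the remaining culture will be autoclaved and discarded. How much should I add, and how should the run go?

Your plan suits your purpose. Seeds added at feed start remove the surge in dissolved product. They are best left out when the aim is to harvest feruloyltyramine on a coarse filter, where they tend to cause clogging and bring no gain in titer. You will be discarding the broth, so its filtering behavior costs you nothing, and you can seed as intended.

Begin by growing the strain in M9 with a glucose feed. Hold the pH at 7 and the dissolved oxygen above 30%. Add IPTG, allow expression overnight at 16 °C, and then warm the culture to 28 °C for production, starting from an OD600 of around 70. Take your baseline RNA and HPLC samples before adding anything further.

Next, estimate the mass of product that a full run would make and weigh out about 5% of it. If you expected 10 g, for example, you would use 0.5 g. Add this at the moment you start the substrates. Deliver ferulic acid at roughly 5 mM/h, with tyramine in 10% molar excess. A rate of 10 mM/h would depress respiration for the long term and forfeit most of the product.

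Log CO2 throughout. Expect it to fall for a while after feeding starts, as this happens with or without the surge, and carry on feeding. Take RNA samples before, during and after that dip, and label each with its CO2 reading. When you write up, describe these as cells producing without a surge, and do not call them unstressed.

At each time point, run clarified supernatant on the HPLC for dissolved product. For total product, dilute whole broth in 0.1 M CAPS at pH 11 first, and deduct the seeds to find the amount newly formed. Spin down and freeze the RNA samples, and dispose of the culture after your last time point.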